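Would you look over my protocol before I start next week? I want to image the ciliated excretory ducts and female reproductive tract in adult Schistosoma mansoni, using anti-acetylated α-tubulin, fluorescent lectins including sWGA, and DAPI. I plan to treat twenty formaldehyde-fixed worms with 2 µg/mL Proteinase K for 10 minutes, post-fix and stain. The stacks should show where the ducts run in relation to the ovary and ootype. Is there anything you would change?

Your preparation suits these targets. The time to avoid Proteinase K treatment is when staining nerves in cercariae, where it weakens synapsin labeling and frequently removes the neural tubulin pattern while leaving protonephridia visible. You are working with adults and looking at protonephridia and reproductive organs. With anti-acetylated α-tubulin and lectins, those structures label clearly after the digestion you propose.

Fix as you normally do, digest at 2 µg/mL for 10 minutes, and post-fix. Time the digestion consistently so that all twenty worms are comparable. Then rinse, block, apply the antibody and lectins, and finish with your usual detection and DAPI. Collect stacks deep enough to follow the ducts past both the ovary and the ootype. If you also image the head, expect sWGA to mark the neuropil, as it still does so in digested adults.

Adults destined for phalloidin staining should be left undigested, but your panel does not include it. Keep the enzyme step and start next week as planned.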